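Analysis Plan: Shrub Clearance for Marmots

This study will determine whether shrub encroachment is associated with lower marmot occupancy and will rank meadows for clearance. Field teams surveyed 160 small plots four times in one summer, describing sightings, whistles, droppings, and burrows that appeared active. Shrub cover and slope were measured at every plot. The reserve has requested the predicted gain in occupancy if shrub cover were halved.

The ranking depends on the shrub coefficient, which false detections can weaken. Abandoned burrows and whistles from adjacent ground can make empty, shrubby plots look inhabited, so pooling signs could understate the benefit of clearance.

Before modeling, we will grade each observation. Clear sightings inside the plot, and unmistakable marmot droppings deposited between visits, will be unambiguous. Other apparently fresh droppings, glimpses, burrows, and whistles will be ambiguous.

Occupancy will follow z ~ Bernoulli(ψ), with logit(ψ) depending on shrubs and slope. Binary records for each sign and grade will follow Bernoulli(z·p_s + (1−z)·f_s), with separate true (p) and false (f) detection probabilities. Unambiguous records will have f = 0, providing the confirmed plots needed to distinguish them.

After MCMC fitting and predictive checks for each sign, we will calculate the change in ψ under halved shrub cover in every draw and rank meadows by mean gain. True occupancy is unknown, so we will repeat the ranking with stricter confirmation, alternative priors, and all f at zero, flagging meadows whose priority changes.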